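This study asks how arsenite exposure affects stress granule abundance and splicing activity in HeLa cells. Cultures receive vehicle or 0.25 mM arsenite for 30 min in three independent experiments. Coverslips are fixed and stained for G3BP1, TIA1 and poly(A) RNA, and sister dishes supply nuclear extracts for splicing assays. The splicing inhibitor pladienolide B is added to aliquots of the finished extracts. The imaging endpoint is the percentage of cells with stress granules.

Granules will be scored with the three planned markers. Extra identity tests and a separate stress challenge become necessary when living cells have their splicing, transcription or export perturbed, because similar puncta can appear while a loss of true granules goes unseen. Here the inhibitor touches only extracts. The imaged cells receive just arsenite, an established inducer of canonical granules, or vehicle. We will therefore count positive cells blind at a fixed threshold, compare the two conditions with experiment as the unit of replication, and report any increase as stress granule induction.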